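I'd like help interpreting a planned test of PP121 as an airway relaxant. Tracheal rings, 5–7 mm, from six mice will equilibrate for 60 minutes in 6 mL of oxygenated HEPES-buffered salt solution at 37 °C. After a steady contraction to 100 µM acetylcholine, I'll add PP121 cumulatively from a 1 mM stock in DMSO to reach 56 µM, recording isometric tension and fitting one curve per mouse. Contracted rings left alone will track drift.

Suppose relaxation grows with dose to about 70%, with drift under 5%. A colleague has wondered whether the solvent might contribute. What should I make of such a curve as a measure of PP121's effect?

Your transducer reports loss of force whatever causes it, so we need to count everything entering the bath. Reaching 56 µM from a 1 mM stock means adding about 350 µL to 6 mL, giving 5.6% DMSO, or roughly 0.8 M. Solvent rises in exact step with drug and is already at 1% by 10 µM PP121.

For DMSO to be negligible, it would need to account for only a few points of your 70%. That is a reasonable expectation near 0.1%, but at several percent DMSO itself depresses smooth muscle contraction and imposes a large osmotic load. It could plausibly produce much of your relaxation, or even all of it. An inactive compound could therefore give a smooth, dose-dependent curve that repeats in all six mice. Your untouched rings would not expose this, because they show only that contraction holds when nothing is added.

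The additions also dilute acetylcholine and the bath salts by about 6%. With acetylcholine near the top of its response curve, that should matter little beside the solvent's direct action.

I would read the curve as the effect of PP121 plus DMSO, probably with a substantial solvent contribution at the upper doses. PP121 may well relax the rings, but neither the 70% nor a fitted EC50 can be assigned to it, and its share needs a test. Make a stronger stock, as solubility allows: 20 mM would give 0.28% DMSO at the top dose, and 50 mM about 0.11%. Check for precipitation in the bath. Give a contracted ring from each mouse identical DMSO volumes on the same schedule, dividing the trachea into shorter rings if necessary, and fit the relaxation in excess of that vehicle response. Lowering the solvent matters even with this control, because large solvent and drug effects need not simply add.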